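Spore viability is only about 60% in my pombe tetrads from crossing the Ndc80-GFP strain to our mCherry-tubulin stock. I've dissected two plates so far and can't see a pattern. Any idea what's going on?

My best bet is that the tags are mildly harmful together, since both affect kinetochore attachment, but 60% alone can't establish that. Healthy crosses usually give around 90%.

1. Check for a tag interaction by scoring both markers in your existing survivors and inferring the dead spore's genotype in three-spore tetrads. If the loci are unlinked, a quarter of spores should carry both. If doubles are missing, try lower-expression mCherry-Atb2 or another kinetochore marker, such as Mis6-GFP.
2. If deaths are independent of the tags, suspect a parent's background, such as a rearrangement, or a tag disturbing meiosis itself. Cross each parent to wild type, then backcross the poor performer two or three times. Replace it if the defect follows the tag. Also check for diploids, which form darker colonies on phloxine B.
3. If a wild-type cross does badly too, it's handling or media. Use two- to three-day-old crosses, fresh YES and gentle needle work.

Set up those three control crosses alongside a repeat at 25°C, and dissect about 20 tetrads each. Meanwhile, inspect the empty positions under the microscope, since a spore lost during transfer looks like a death.

If you only need the strain, take three healthy double-tagged segregants and check growth and mitosis. For meiotic work, check their spore viability too.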